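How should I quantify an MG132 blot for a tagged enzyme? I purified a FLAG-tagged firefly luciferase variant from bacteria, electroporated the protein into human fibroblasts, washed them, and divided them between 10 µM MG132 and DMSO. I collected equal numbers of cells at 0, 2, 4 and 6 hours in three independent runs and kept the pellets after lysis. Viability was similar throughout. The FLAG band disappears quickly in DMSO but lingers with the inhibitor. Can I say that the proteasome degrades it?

Compare the rate at which the band disappears with and without the inhibitor, expressing each lane as a fraction of the starting amount. That comparison answers your question, and the usual reading applies.

MG132 blots can mislead when cells are making the protein from a transgene. Even with a constitutive promoter such as CMV, a long, high dose can lower the transcript, so that the protein falls severalfold in both lysate and medium when you expected it to accumulate. In that situation you would have to measure mRNA before interpreting the band. You delivered finished protein into cells that have no gene for it, however. There is no transcript to lose and no synthesis to change, so you can proceed as follows.

1. Quantify the FLAG band on an unsaturated exposure, subtract the local background, and correct for loading with a total protein stain.
2. Divide each value by the time-zero value from the same electroporation. This removes differences in delivery between runs.
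3. Plot the natural logarithm of the remaining fraction against time. If the points lie near a straight line, take the negative of the slope as k and calculate the half-life as ln(2)/k. Leave out bands too faint to measure reliably.
4. Fit each run separately, and compare the three pairs of rates. If the treated band barely declines, report that its half-life exceeds the period you observed.
5. Blot the pellets to check that the protein lost from the DMSO lysates has not simply become insoluble. Probe the lysates for polyubiquitin to confirm that the inhibitor worked.
6. Repeat the experiment with epoxomicin, since MG132 also inhibits some other proteases.

Your present result supports proteasomal degradation. If both inhibitors slow the loss while the cells stay healthy, you can state that conclusion with good confidence.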